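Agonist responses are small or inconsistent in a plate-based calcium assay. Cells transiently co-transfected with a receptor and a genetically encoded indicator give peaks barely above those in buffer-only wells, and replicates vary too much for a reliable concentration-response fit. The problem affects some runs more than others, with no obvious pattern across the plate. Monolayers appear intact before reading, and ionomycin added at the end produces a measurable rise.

The likeliest cause is variable co-transfection, leaving too few indicator-positive cells with functional receptor. Ionomycin shows that the indicator works, but bypasses the receptor.

On the next plate, include an agonist for an endogenous Gq receptor, such as 100 µM carbachol for HEK293 or ATP for CHO. A strong, consistent response points to the first three causes below, and a weak one to the last.

1. Receptor expression varies. Transfect low-passage cells at 70 to 80% confluence in bulk, then replate so that wells share one population. Compare receptor to indicator ratios of 1:1, 3:1 and 1:3 at 24 and 48 hours.

2. Coupling is poor. Gi or Gs receptors usually need added Gα15/16, or Gqi5 for Gi.

3. Agonist is being lost. Dilute fresh aliquots, with 0.1% BSA for peptides or lipids.

4. Handling blunts the response. Replace serum-containing medium with HBSS containing calcium and 20 mM HEPES, then rest cells for 30 minutes at reading temperature. Dispense gently to limit buffer artefacts, reading every second through the addition.

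Calculate ΔF/F0, subtract the buffer response, and include a maximal reference agonist on every plate. If runs still vary, put receptor and indicator on one plasmid, or use a stable receptor line with Fluo-4 or Cal-520.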